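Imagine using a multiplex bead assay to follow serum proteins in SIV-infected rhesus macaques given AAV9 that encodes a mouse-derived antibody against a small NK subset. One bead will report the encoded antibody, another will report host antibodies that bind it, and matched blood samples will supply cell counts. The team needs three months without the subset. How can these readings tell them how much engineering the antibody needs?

Serum concentration C follows dC/dt = production − kC, where k is the clearance rate constant. Anti-drug antibodies can raise k, but mouse origin does not fix how far. With steady production and modest k, C plateaus at production/k. Mouse variable domains can achieve this in infected macaques, so the need for grafting must be measured.

Pilot unchanged domains on rhesus IgG1-M428L/N434S, with miR-142 sites, in two or three infected animals through week 13. If C collapses as anti-drug antibodies rise, try another clone, grafting or immunosuppression. If C plateaus and targets stay absent, keep the chimera.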